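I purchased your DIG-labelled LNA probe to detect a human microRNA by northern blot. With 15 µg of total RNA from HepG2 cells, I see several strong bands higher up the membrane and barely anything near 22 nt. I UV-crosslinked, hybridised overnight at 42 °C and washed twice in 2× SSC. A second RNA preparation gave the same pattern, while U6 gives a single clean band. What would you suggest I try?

I'd raise the stringency first. LNA probes bind very tightly, so 42 °C with only 2× SSC washes can leave them on abundant rRNAs and tRNAs. A band near 60 to 70 nt could be the precursor, but several strong bands suggest cross-hybridisation. Hybridise about 30 °C below the probe's predicted RNA Tm, typically 50 to 60 °C, or lower in formamide buffer. Follow your usual washes with two 10 minute washes in 0.1 to 0.5× SSC with 0.1% SDS at that temperature. If your membrane has stayed damp, rewashing and repeating detection is a quick test.

The weak mature band may also reflect UV crosslinking, which works well for U6 but relatively poorly for 22 nt RNA. Try a neutral nylon membrane crosslinked with fresh 0.16 M EDC in 0.13 M 1-methylimidazole, pH 8, for one to two hours at 60 °C. Run a 15% urea gel in MOPS buffer and avoid Tris during transfer, as it can interfere with EDC. A second membrane behind the first will reveal any transfer straight through.

Check also that your extraction retains small RNAs, since some columns lose them while keeping detectable U6. TRIzol with isopropanol precipitation is suitable. HepG2 may also express little of your target. For example, miR-122 is very low in these cells despite its abundance in liver.

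On the next gel, include RNA from a known positive source and about 0.1, 1 and 10 fmol of synthetic target, 5′-phosphorylated for EDC crosslinking. If both controls work, the issue is abundance in your sample, so load 30 µg, enrich for small RNAs or use RT-qPCR. If only the synthetic target appears, suspect extraction. If even that fails, send us the lot number, buffer details and blot image so we can investigate the probe.

If the upper bands survive stringent washes, search the mature sequence against T2T-CHM13, which includes the ribosomal repeats that older assemblies mostly omit. A few microRNAs, such as miR-663a and miR-4466, match pre-rRNA, so their probes may bind those longer RNAs too. Whether the repeats also supply the mature microRNA is disputed, but a probe against the flanking ribosomal sequence would help identify your bands.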